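Hydrogel microneedles are meant to carry a drug through skin, swelling on the skin's water to open a route. Held under a loose weight in a liquid reservoir, they can lift out and stay unswollen, so the drug seems unable to cross. Generally, a part that loses contact stops doing whatever depended on that contact.

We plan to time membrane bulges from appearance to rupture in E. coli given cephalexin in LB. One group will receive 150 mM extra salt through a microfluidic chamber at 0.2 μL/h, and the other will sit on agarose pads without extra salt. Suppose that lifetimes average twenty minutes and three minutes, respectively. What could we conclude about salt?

Notice that only one group exposes a fragile connection to moving liquid. Such connections can give way while the measurement carries on regardless.

| Skin test | Bulge test |
|---|---|
| Needle array | Bulge |
| Skin | Parent cell |
| Lifted needles don't swell | Freed bulges don't grow |
| Drug seems blocked | Rupture seems prevented |

Growth raises membrane tension until a bulge bursts, so one that stops growing can linger. The comparison would probably overstate the protection from salt, and could not establish its size.

Remember that even gentle perfusion lengthens measured lifetimes, although how much of this comes from detachment is unsettled. Needles can be clamped, whereas bulges have to be watched.

- Replace the pads with a flow-only control, using the same chamber, rate, drug and medium switch.
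- Image every two seconds or faster, and score detachment as its own outcome.
- Report the detached fraction, and compare lifetimes with and without detached bulges.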